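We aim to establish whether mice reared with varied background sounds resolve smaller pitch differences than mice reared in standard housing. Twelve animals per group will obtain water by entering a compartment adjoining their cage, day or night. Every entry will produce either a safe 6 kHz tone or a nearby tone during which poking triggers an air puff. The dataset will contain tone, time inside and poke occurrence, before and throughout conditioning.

The analysis will run twice, once on all entries and once without very short ones. Mice that flit through are probably not seeking water, so crediting them with withholding compresses d′. A more active group could thus seem to discriminate worse. However, some hurried exits are prompted by the tone, so both analyses will be reported.

To define "very short", we will examine each group's preconditioning histograms of time inside and mark the end of the brief, nearly poke-free peak. That limit will be locked before scoring and applied to both tones and both outcomes. If no peak stands out, only the complete analysis will proceed.

For every mouse and pitch difference, same-day punished and safe entries will yield H and F respectively, each as (pokeless entries + 0.5)/(entries + 1). We will convert these to normal quantiles, subtract to obtain d′ = z(H) − z(F), and interpolate the threshold at 1.

Exclusion should mostly reduce F. A collapse in H, or a group difference that depends on the exact limit, will make the filtered comparison suspect.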